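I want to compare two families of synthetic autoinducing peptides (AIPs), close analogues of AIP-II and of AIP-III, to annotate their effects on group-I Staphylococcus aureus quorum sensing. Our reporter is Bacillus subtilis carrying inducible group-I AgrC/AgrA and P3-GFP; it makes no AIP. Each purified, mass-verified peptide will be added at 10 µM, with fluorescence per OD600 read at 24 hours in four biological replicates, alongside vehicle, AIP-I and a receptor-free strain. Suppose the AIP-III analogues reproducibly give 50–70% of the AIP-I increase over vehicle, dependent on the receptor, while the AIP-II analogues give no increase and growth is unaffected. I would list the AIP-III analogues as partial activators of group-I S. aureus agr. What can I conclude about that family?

Let's start with whether the signal is real. Fluorescent peptide or nonspecific P3 activation should show up in the receptor-free strain, and unchanged growth makes an OD artefact unlikely. Purification and mass checks cover identity reasonably well. So I'd accept that these preparations stimulate AgrC-I in your Bacillus.

Does 50–70% measure their efficacy, though? That's one high concentration, read after a day in which GFP accumulates and peptides may decay at different rates. And the inducible system does more than supply AgrC and AgrA, because it also sets their abundance, and with it the gain. If they're plentiful, AIP-I could saturate the reporter while a peptide that barely stimulates each receptor still gives over half that signal. We don't know that this happens here, but none of the controls excludes it.

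Then there's the host making no AIP. That gives you a clean baseline, but it also removes the ligand your peptides would normally compete with. With empty receptors, any weak agonist pushes the signal up. Group-I S. aureus makes its own AIP-I, so the same peptide at 10 µM could displace a full agonist and push signalling down. Since agr drives AIP-I production, feedback could deepen that inhibition. So the direction of the effect could reverse, and that's a serious possibility, given that natural AIP-III antagonises group-I agr. For the same reason, your silent AIP-II analogues could be either inert or strong antagonists.

Would adding AIP-I to the reporter settle it? It could reveal competition, but you'd still have artificial receptor levels and no feedback. Your annotation names S. aureus, so the deciding measurement has to be made there.

For now, I'd describe the AIP-III analogues as giving submaximal, AgrC-I-dependent activation in an AIP-free heterologous reporter at 10 µM, and I'd hold off listing them as partial activators of S. aureus agr, which they may well inhibit. Titrate both families against vehicle in an AIP-producing group-I strain, following RNAIII or a P3 reporter from before natural induction through its peak, and annotate them by whether they advance or suppress that response.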